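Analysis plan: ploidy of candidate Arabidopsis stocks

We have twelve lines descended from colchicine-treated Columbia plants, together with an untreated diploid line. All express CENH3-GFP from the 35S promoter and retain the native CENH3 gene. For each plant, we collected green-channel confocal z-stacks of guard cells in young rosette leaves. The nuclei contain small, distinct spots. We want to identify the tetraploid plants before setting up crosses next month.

These spots arise because CENH3-GFP is incorporated at centromeres, so each chromosome in a nondividing nucleus contributes about one dot. A diploid guard cell should show up to ten, and a tetraploid guard cell up to twenty.

Such counts can mislead in Arabidopsis anthers. Meiocytes, tetrads and young microspores carry a green autofluorescent dot that passes for a centromere, which is one reason spores are scored at the late uninucleate stage. Our stacks come from leaf guard cells, so that dot and its staging requirement do not apply. We will count directly, as usual.

1. We will code the files so that the scorer does not know which line each represents.
2. We will retain only nuclei captured from top to bottom, because a truncated stack loses centromeres.
3. We will step through the optical sections and count each nuclear dot once. Projections can hide one dot behind another.
4. We will flag unusually large or bright dots as probable merged centromeres, without adjusting the recorded count.
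5. We will plot the full distribution for each plant alongside the untreated diploid. Some low counts are expected because neighboring centromeres cannot always be resolved.
6. We will call a plant diploid if its counts match that control, and a likely tetraploid if they cluster at about twice the control value. An occasional missing dot will not be treated as chromosome loss.
7. We will examine chromosome spreads from plants with intermediate or ambiguous distributions before using them as parents.

Experience with CENH3-GFP counting is mixed across laboratories. Before classifying any candidate, the scorer should therefore verify that the known diploid gives counts at or a little below ten on our microscope. If it does, the existing leaf stacks are sufficient for choosing plants to cross.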